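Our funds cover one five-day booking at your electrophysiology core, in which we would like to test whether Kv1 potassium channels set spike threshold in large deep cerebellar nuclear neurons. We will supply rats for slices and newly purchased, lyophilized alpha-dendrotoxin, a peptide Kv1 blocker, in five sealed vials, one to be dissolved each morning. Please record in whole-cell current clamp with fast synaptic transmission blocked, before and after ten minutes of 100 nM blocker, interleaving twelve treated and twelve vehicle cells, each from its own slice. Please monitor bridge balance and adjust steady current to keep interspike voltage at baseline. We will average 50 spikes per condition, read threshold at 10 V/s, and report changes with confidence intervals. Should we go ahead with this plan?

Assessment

Large deep cerebellar nuclear neurons fire spontaneously, so can threshold be compared as it would be in a cell resting quietly? Blocking potassium current could depolarize the interspike voltage, inactivate sodium channels and raise threshold, hiding the lowering expected from Kv1 block. The plan already counters this by adjusting steady current to hold interspike voltage at baseline. Blocking fast transmission likewise removes the main consequence of the blocker increasing release from presynaptic terminals.

Will enough active peptide reach the cells? Peptides can deteriorate in solution and stick to tubing, which would matter with only one booking. But a sealed vial is dissolved each morning, and alpha-dendrotoxin blocks channels containing Kv1.1, Kv1.2 or Kv1.6 at roughly low nanomolar concentrations. Even losing half of the 100 nM would leave a substantial margin, and ten minutes is a reasonable wash-in for cells near the slice surface. Using one cell per slice avoids carryover from its slow reversal.

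Could the recording itself create a shift? A bridge error of five megohms with a current change of 100 picoamps gives half a millivolt, and monitoring the bridge should keep it below that. Dialysis and electrode drift can also move apparent threshold, but interleaved vehicle cells experience the same elapsed time. The fixed 10 V/s criterion lies far above the slope of the pacemaker ramp, so it should pick out the spike upstroke consistently.

Are twelve cells per group enough? Averaging 50 spikes reduces independent spike-to-spike noise about sevenfold, leaving mostly variation between cells. If the changes had a standard deviation of 1.5 millivolts, the confidence interval on the group difference would be about 1.3 millivolts either way. That would resolve a shift of a few millivolts or usefully bound a small one, at a feasible pace of about five recordings daily.

I see no risk large enough to justify changing this design, and I am fairly confident it will give an interpretable answer. Use the booking as proposed.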